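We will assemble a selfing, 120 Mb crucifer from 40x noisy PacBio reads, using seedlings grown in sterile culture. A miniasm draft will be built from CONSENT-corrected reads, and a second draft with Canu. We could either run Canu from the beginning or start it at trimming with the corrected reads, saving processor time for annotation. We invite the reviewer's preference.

Review: Microbial contigs would ordinarily concern me, but sterile seedlings largely dispose of that.

The second option assumes that "corrected" means the same thing to every program. Yet each cleaning method leaves its own flaws, and each recipient tolerates different ones, so acceptance by one says little about another.

Miniasm may do well on CONSENT's output while Canu, probably because its filters are stricter, collapses on it. At this genome size, contiguity can fall as much as thirtyfold, with only two-thirds of the genome assembled. A good miniasm draft would then seem to clear the reads and put the blame on Canu.

Take the first option, and give Canu raw reads. Please also add a miniasm assembly of raw reads, polished afterwards, because early correction sometimes fragments that assembler's output as well. Choose among the three on your real data, by contiguity, base accuracy and how much of the 120 Mb lies in contigs over 50 kb.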